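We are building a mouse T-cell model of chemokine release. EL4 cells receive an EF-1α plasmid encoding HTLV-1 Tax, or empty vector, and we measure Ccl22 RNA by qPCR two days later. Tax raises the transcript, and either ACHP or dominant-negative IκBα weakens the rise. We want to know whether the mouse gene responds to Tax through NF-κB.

The inducer here is a protein whose survival in T cells can depend on the pathway being blocked. Write induction above baseline as I(T, N), where T is Tax protein and N is the state of NF-κB signaling. At steady state, T equals its synthesis rate divided by its decay constant. EF-1α may hold transcription steady, but faster decay still lowers T.

Your comparison is therefore I(original T, intact) against I(lower T, blocked). Both inputs have moved, as they can with a drug, dominant-negative IκBα or an NF-κB-defective Tax mutant alike. Isolating N requires equal T.

To get there, quantify Tax on a linear-range western from the cultures harvested for RNA. If it drops, transfect decreasing Tax doses into unblocked cells at constant total DNA, and plot fold change against measured protein. At each blocked sample's Tax level, calculate:

Retained induction = (observed fold − 1) / (expected fold − 1).

Near one, depletion could explain everything. Well below one, NF-κB probably contributes further. An expected fold near one makes the ratio uninformative.

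Laboratories differ on this destabilization, so check whether it occurs in your mouse cells.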